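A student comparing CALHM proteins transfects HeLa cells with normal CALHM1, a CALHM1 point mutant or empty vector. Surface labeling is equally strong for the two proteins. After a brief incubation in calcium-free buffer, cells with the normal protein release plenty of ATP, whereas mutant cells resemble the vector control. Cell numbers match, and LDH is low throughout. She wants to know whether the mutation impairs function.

**How does this signal arise?** Lowering calcium opens surface CALHM1, letting ATP escape.

**When would a negative result mislead?** It misleads with CALHM6, which probably remains inside cells until recruited. That protein calls for three hours of macrophage stimulation in normal medium, with ATP breakdown inhibited.

**What should she conclude here?** Both her proteins are CALHM1 and reach the surface equally, so the ordinary reading holds. She should subtract the vector signal from each, compare the remainders and conclude that the mutation impairs ATP release evoked by low calcium.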